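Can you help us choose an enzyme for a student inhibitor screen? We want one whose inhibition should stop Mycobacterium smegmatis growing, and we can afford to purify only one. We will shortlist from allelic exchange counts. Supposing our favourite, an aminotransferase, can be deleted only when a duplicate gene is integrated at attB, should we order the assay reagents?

First try swapping that duplicate for an empty vector in the confirmed deletion strain. Your counts could send you after an unnecessary enzyme, since M. smegmatis pdtaS deletions recovered this way live without their duplicate.

Use an attB vector with a different resistance, select for that alone, and run an equal amount of gene-carrying vector as the control. Verify loss of the resident marker and, in nulls, of the gene. If both vectors give similar numbers of true swaps on your screening medium, choose another enzyme. If only the control gives them, order the reagents.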